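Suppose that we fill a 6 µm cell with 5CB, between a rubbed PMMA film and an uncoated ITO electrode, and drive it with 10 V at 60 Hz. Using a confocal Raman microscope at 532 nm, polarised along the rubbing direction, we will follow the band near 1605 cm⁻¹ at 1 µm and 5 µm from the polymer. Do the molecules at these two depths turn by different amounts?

The usual approach compares raw off/on intensities, which wrongly assumes that switching leaves signal collection unchanged. In this cell it produces a much larger ratio at the PMMA, mostly for optical reasons.

Write the 1605 cm⁻¹ intensity as S = C × a, where a depends on orientation and C is the collection efficiency, which depends on depth and field. Then

S_off/S_on = (C_off/C_on) × (a_off/a_on).

To remove C, we need a second band from the same spectrum. The 625 cm⁻¹ band of 5CB is insensitive to in-plane polarisation, so write its intensity as N = C × b. Since S/N = a/b,

R = (S_off/N_off)/(S_on/N_on) = (a_off/a_on) × (b_on/b_off).

C cancels whatever makes it change. The last factor equals one if b also ignores out-of-plane tilt, which remains an assumption. In practice, most of the depth gap disappears in R.

Therefore compute R at both depths, confirm that the foci are resolved, since overlapping ones agree regardless of anchoring, and infer different reorientation only from a difference larger than the noise.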